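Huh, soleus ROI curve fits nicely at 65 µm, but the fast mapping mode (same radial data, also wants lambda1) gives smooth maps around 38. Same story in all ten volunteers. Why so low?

My best bet is that mapping sets free diffusivity, D0, too high. The request for lambda1 suggests that it fixes D0 to axial diffusivity, while your ROI fit probably lets it float, and fitted D0 in healthy legs tends to be about 10% below lambda1. A higher D0 needs more membrane to explain the same radial diffusivity, which means smaller fibres, along with shorter tau and higher permeability. That would shift all ten volunteers alike, though I can't confirm it without seeing the code. Tau piling up at its lower bound would be another clue.

The quickest test is to feed the ROI's averaged radial curve and lambda1 through the mapping mode as a single voxel. If you still get about 38, the difference lies in the fitter. Refit the ROI with D0 fixed to the mapping value, and if 65 falls towards 38, you have your cause.

To correct it, fit each volunteer's ROI curve with all three parameters free, and divide D0 by lambda1 averaged over times above 50 ms. Expect about 0.9, though your protocol may differ. Then map with D0 fixed to your group's ratio times each person's mean lambda1.

If that doesn't close the gap, look at the fast mode's parameter ranges. It probably uses a dictionary, and a narrow grid or tight constraint on tau can give smooth maps that mostly reflect the defaults, especially for permeability. Widen the ranges, regenerate it with your actual diffusion times, and see whether the sizes move. For the final maps, constrain tau around your ROI estimates. Compare the size formulas too, since matching D0, tau and zeta with different sizes means different conventions. Radius versus diameter alone would give 32.5, so it isn't the whole explanation.

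If the single voxel instead returns about 65, the gap comes from fitting noisy voxels before averaging. Denoise before tensor fitting, erode the mask, or fit small patches.

Don't assume that 65 is right because the curve looks good, as quite different parameters can fit almost equally well, and even random ones give realistic sizes. Overlay both predicted curves on your data, then run synthetic 40, 60 and 80 µm curves with realistic noise through both modes. Keep whichever settings recover them. Until then, I would report the free ROI fits as apparent diameters, and avoid rescaling the maps to match.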